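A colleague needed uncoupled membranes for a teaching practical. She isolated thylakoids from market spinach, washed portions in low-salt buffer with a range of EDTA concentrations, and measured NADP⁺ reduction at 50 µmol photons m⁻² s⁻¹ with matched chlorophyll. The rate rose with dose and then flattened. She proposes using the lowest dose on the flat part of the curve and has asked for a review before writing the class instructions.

Her choice is sound. A plateau like this can mislead with cyanobacterial thylakoids, where EDTA removes phycobilisomes as well as F1, and the loss of light capture in dim light hides much of the gain from uncoupling. Those membranes need their antennae restored before doses are compared. Hers come from spinach, which has no phycobilisomes. Its antennae are chlorophyll proteins embedded in the membrane, and they stay there during an EDTA wash. She has no antennae to add back and can finish in the ordinary way.

1. Divide one fresh preparation into equal portions, keeping them cold and shaded so that ageing does not distort the comparison.
2. Treat the portions with her EDTA series in low-salt buffer, holding time and chlorophyll concentration constant. Carry one through the same handling without EDTA.
3. Pellet the membranes, discard the supernatant containing the released F1, and wash into assay buffer with MgCl₂.
4. Measure chlorophyll again, because recovery varies, and put the same amount in each cuvette.
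5. Supply identical amounts of ferredoxin, ferredoxin-NADP⁺ reductase and NADP⁺. Record A340 at fixed light and temperature, with a dark control and replicates.
6. Subtract the dark slope from the initial slope in the light. For a 1 cm path, divide the absorbance change per minute by 6.22 to obtain µmol NADPH per mL per minute. Divide that by mg chlorophyll per mL for the specific rate.
7. Run untreated membranes with a chemical uncoupler such as FCCP as the usual positive control.
8. Adopt the lowest EDTA dose that reliably reaches the plateau and comes close to that control.

If the plateau lies well below the control, she should look for incomplete F1 removal or handling damage. Otherwise, it marks the point where the proton gradient no longer limits the rate, and her dose can go into the class instructions.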